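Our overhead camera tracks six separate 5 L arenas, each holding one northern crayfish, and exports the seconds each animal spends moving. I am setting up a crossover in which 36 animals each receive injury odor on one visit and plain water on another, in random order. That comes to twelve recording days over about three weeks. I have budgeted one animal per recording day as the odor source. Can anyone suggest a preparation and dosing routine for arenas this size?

Make all the odor at once and freeze it. With a different source animal every day, donor differences get mixed into the differences among your subjects and sessions, and tracking software cannot separate them. Rinse from cut surfaces keeps working for about a month in the freezer, even diluted a hundredfold to one donor per 10 L. Three donors can therefore replace your twelve.

1. Take at least three crayfish, with both sexes represented. Chill them for ten minutes, then kill them by splitting along the midline. Do not use chemical anesthetics.
2. Section each through both claw palms and three abdominal joints. Run 10 mL of water over each of the ten cut faces, collecting 100 mL per animal.
3. Filter everything into one container and mix. Fill twenty tubes with 15 mL each and put them at −20°C immediately. Eight are spares.
4. On each recording day, thaw one tube and make it up to 150 mL. This tenfold dilution leaves a comfortable margin, whereas a thousandfold is too weak. Finish within about 3.5 hours and throw away the remainder.
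5. Add food odor and record a five-minute baseline. Require at least 30 seconds of movement, since a stationary animal cannot slow down.
6. Add food odor again, release 10 mL of cue or water within about 5 cm of the crayfish, and record five more minutes. Exposure is 1 donor/L × 0.010 L ÷ 5 L, or 0.002 donors per liter.
7. Calculate (after − before)/before from time moving. Working cue gives more negative scores than water.

Some groups have had poor results with frozen cue, so confirm that a spare tube outperforms water before you begin. Then schedule both treatments every day and watch for a shrinking gap. Refreezing and storage beyond about a month are untested.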